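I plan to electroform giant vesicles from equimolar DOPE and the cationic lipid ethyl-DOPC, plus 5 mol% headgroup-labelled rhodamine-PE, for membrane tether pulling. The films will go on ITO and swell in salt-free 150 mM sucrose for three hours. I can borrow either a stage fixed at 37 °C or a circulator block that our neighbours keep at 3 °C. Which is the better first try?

Best answer: People often worry about ions hindering electroformation, but your sucrose contains no added salt.

What catches my eye is a fluorescent tag used in structural quantities. Such an ingredient can tip a blend into a different architecture, and then the habit of warming things to make them fluid may carry them further from the form you need.

In DOPE/DOTAP, a similar dose of aromatic dye produces many interbilayer connections and inverted micellar structures at 37 °C, with headgroup labels among the stronger promoters. These probably prevent swelling, and usable vesicles require cooling. Your cationic lipid differs, so I can only suspect that the rhodamine will do likewise. If it does, the warm stage would make a usable composition look hopeless.

Try the circulator first, since the goal is a lamellar state for the complete labelled mixture. Keep the chamber at 3 ± 1 °C for the full three hours, treating that as a starting value, and increase the amplitude from your DOPC setting in successive runs. Then swell a fresh film at room temperature with everything else identical. Give both samples 30 minutes in matched glucose at 20 °C, and keep the temperature that leaves more intact vesicles on the bottom.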